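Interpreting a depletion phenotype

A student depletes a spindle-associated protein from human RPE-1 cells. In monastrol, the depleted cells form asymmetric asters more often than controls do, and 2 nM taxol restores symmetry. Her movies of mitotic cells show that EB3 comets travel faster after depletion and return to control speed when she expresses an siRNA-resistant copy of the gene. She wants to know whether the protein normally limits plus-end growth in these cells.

The customary reading takes taxol-rescued asymmetry to mean faster growth, which can mislead when asters are the only evidence, because losing an assembly promoter may look identical. Reports on that exception are mixed and it may not apply everywhere, so check for an independent measure of direction.

This student has one: her comet movies measure mitotic plus-end speed directly. She should therefore proceed as usual and conclude that the protein limits plus-end growth in these cells, presenting the speeds as her main evidence and the asters as support.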